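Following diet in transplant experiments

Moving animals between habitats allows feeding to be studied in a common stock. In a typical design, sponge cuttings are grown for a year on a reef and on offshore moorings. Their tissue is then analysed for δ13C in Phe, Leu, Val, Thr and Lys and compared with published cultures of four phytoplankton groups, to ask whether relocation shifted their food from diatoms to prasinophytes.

A quick classification could report no dietary shift even where one occurred. These measurements omit Ile, without which cultured diatoms and prasinophytes overlap. Omitting Lys, by comparison, leaves all four groups distinguishable. Published separation therefore cannot be assumed for a shorter panel.

Because this behaviour is documented in only one library, verify it. Centre each culture on its own mean, once with Ile and once without, and compare the cross-validated discriminant errors between those two groups. Where they merge, measure Ile in the sponges or state that the shift cannot be resolved.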